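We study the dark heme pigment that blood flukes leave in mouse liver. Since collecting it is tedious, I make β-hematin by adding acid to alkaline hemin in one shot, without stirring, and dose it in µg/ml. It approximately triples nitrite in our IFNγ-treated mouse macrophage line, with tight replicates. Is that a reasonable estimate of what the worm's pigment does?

Your one-shot, unstirred acidification probably made aggregated nanocrystals. Per microgram, these can boost IFNγ-induced nitric oxide about threefold, against twofold for synthetic crystals sized like malaria pigment. Prepare a reference batch with stirring, acid dripped in over 20 minutes, and undisturbed annealing at 70°C. Examine both batches and some fluke pigment by scanning electron microscopy, since the malarial size target may not suit worms. Then compare all three in your cells at matched heme doses. Don't presume your estimate is high: on limited evidence, natural malaria pigment can exceed acid-precipitated material, and fluke pigment needs its own test.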